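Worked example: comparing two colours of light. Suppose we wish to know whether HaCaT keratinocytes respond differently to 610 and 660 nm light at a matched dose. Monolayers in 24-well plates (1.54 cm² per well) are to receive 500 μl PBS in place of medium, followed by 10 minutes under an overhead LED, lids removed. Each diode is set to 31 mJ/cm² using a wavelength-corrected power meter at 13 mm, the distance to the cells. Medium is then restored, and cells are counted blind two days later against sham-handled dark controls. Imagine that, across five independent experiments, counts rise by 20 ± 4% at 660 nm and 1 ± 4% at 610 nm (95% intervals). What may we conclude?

Your comparison depends on both colours reaching the cells at the stated dose, so consider the saline first. It is about 3.2 mm deep, and water absorbs roughly 0.3 to 0.4% per centimetre at these wavelengths, so you lose around 0.1%. Surface reflection costs a few per cent, almost equally for both colours. Neither could turn a 20% response into none.

Heating is also too small. Each well receives about 48 mJ, which would warm the PBS by only about 0.02 °C if it were all absorbed. Matching energy does give 660 nm about 8% more photons, but you would need an implausibly sharp threshold for that to explain the contrast.

You can conclude that the cells respond differently to the two wavelengths under these conditions. Light at 660 nm raises the two-day count by about 20%, while 610 nm has no detectable effect, with an interval of −3 to +5%. The difference is about 19 percentage points, roughly ±6 if the errors are independent. This applies to 31 mJ/cm² delivered over 10 minutes, and counts alone do not tell you whether division or survival increased.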